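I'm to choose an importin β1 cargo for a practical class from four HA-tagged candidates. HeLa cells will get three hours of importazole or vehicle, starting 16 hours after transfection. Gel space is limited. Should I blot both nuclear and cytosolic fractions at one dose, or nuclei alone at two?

The treated cells have to supply my marker as well as move it. Whenever a drug reaches a step behind the readout, that side effect gets scored as the answer. Ampicillin can make resistant bacteria look dead in an enhanced viability-dye test, possibly because stressed walls admit the dye.

Here a shrinking supply would pass for blocked entry, and nuclei alone could lead me to the wrong candidate.

I'll take both fractions. Importazole can reduce transiently expressed protein within three hours, weakening even a true cargo's cytosolic band. I'll include a non-nuclear HA protein on the same promoter, and choose a candidate whose nuclear loss outruns the general decline in three experiments. Not every lab sees that decline, and the control may not follow my candidates, so I'll compare treated and vehicle whole lysates for each.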